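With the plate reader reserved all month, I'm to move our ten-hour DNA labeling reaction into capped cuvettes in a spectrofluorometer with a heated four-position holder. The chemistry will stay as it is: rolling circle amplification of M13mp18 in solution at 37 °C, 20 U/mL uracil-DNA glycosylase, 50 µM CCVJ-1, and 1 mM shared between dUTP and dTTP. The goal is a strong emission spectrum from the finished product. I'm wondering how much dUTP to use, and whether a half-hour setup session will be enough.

Changing the detector doesn't change the reaction. More dUTP gives more light until about 100 minutes, and less than 2% gives more in a long run. Half an hour would show me only the misleading part.

I should use 1% and book a complete ten-hour session. The four positions will hold 0, 1, 10 and 100% dUTP, each topped up to 1 mM with dTTP. Keeping slits and gain fixed, I'll collect readings throughout, look for a definite rise over the zero cuvette, and rank the mixes at 60 minutes and ten hours. Both richer mixes exceed the 5% level at which a fully used pool would match my dye supply.

Is going low sure to work? For brightness after an extended run under these conditions, it does work, at the price of a weak start. That doesn't make 1% the exact optimum, and I'd have no such assurance if I altered the dye or enzyme levels.

I'll leave those levels alone and take the spectrum from the ten-hour winner, expecting it to be 1%.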